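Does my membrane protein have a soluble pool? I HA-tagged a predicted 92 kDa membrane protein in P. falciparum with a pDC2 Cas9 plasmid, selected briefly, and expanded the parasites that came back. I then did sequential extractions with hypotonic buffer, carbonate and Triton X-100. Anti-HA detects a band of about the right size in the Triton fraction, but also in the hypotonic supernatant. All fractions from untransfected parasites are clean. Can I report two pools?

Not yet, because the two fractions could contain different proteins. Many pDC2 plasmids put 3xHA on Cas9, and recovered parasites can keep making it after selection ends. Anti-HA then detects the enzyme at roughly 168 kDa and sometimes a second species at roughly 95 kDa. Your untransfected cells never had Cas9, so their clean fractions cannot exclude this.

Read the plasmid map first. If Cas9 has no HA, this concern goes away. Otherwise, repeat the extraction in parallel on a line of the same stage that expresses the same Cas9 and nothing else with HA. A line edited at another locus will do, provided you can see its 168 kDa band.

Load matching fractions side by side, run the gel far enough to resolve a few kilodaltons, and scan the full membrane. A soluble band shared with that control is probably from Cas9. One missing from both controls supports your second pool.

The evidence that the smaller species is a Cas9 fragment is indirect, and anti-Cas9 may miss it. If the bands overlap, fractionate a clone shown to be Cas9-free by plasmid PCR and blotting.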